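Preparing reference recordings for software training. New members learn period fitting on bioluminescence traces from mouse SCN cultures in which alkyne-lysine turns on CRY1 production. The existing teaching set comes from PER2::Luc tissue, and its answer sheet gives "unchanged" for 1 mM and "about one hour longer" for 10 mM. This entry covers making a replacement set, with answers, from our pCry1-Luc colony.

Reusing the answer sheet is tempting, but it would mark correct fits wrong.

1. Raise both expected changes by 0.7–1 h. PER2::Luc modifies a CRY1 partner, and that line responds less than pCry1-Luc, which retains normal PER2.
2. Use vehicle for the "unchanged" example, because 1 mM should now slow the clock noticeably.
3. Allow up to about twice the old lengthening at 10 mM, so that good traces are not rejected.
4. Record both lines with one virus batch before finalising answers, because these estimates have little evidence behind them.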